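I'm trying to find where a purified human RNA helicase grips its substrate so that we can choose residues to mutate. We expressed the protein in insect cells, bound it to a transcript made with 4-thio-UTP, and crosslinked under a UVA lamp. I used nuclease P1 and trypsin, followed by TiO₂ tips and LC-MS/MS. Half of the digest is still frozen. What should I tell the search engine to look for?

Give it two masses before anything else: +385.9916 Da for C9H12N2O11P2 and +306.0253 Da for C9H11N2O8P. The smaller is the expected P1 product after H₂S loss. The larger has another phosphate and may well be your main adduct, so relying on P1's specificity could cost you the best mutation candidates. That ranking comes from yeast, so compare the counts for your helicase.

Explore dinucleotides in a first pass too, although they cannot stand in for the larger mass. Let the adducts fragment, let them sit on any amino acid, and allow two or more missed cleavages. Don't add protein phosphorylation to this search.

Insect cells can phosphorylate your protein, however, and a phosphopeptide with +306.0253 exactly mimics the heavier precursor. Split your frozen digest and treat one portion with lambda phosphatase. Expect nucleotide diphosphates to withstand it, and use a separate phosphopeptide search to confirm that the enzyme worked. If your matches vanish too, suspect phosphorylated protein. Before ordering mutants, require several ions showing that each peptide's serines, threonines and tyrosines lack phosphate.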